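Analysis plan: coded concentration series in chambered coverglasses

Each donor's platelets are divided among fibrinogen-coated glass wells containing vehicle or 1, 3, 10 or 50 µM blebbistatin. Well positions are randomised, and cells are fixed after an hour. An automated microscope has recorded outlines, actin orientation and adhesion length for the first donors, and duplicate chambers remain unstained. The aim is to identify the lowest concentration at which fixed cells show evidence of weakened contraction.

Make molecular packing, measured by super-resolution, the primary endpoint. Force can fall by about half while shape and adhesion length look normal, so the automated measurements would place the threshold at far too high a concentration.

1. Stain and image all of a donor's wells together, with identical settings and blinking correction, because labelling and acquisition affect every packing measure. Sample 20 to 50 cells per concentration, selecting regions before decoding.

2. Acquire phalloidin images by STED with pixels of about 20 nm. Draw profiles perpendicular to bundles, subtract background, integrate, and divide by the full width at half maximum. This ratio should fall with inhibition.

3. Segment co-stained myosin IIA in STED images using one threshold. Record each cell's median cluster intensity, which should also fall.

4. In separate wells, image vinculin by STORM with Alexa Fluor 647. Apply DBSCAN inside adhesions, beginning with a 17 nm radius and a minimum of 15 points. Check these against localisation precision and background in controls, lock them, and confirm that neighbouring values give the same conclusion.

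5. Tabulate clusters per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. Inhibition should enlarge clusters and lower their density. Localisations will not be interpreted as molecule counts.

6. Retain adhesion length, alignment and spread area as controls. At 50 µM, irregular outlines, lost alignment and actin nodules should reveal strong inhibition even by confocal microscopy.

7. Average within cells, summarise each donor at each concentration, and compare with that donor's vehicle. Report the lowest concentration giving a consistent packing change.

Support for these directions of change is limited, so the first donors will form a pilot for effect size and variability. Because packing reflects force only indirectly, micropost arrays will provide confirmation at the concentration identified.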